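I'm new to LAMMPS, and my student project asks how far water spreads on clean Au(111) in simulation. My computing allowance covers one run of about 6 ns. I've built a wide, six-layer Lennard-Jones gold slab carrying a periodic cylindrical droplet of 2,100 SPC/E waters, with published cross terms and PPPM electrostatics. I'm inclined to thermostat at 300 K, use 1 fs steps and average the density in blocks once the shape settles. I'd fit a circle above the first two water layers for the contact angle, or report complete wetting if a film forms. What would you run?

Your setup suits the question, and the main thing to think through is where the water can end up. Some could evaporate and, if the box is periodic vertically, land under the slab. At 300 K, though, SPC/E has such a low vapour pressure that you should see only occasional strays, too few to drain 2,100 molecules.

Much more could move sideways. Clean gold attracts water strongly, so I think a very low angle or a film is quite likely, although that depends on your cross terms. A thin layer might run ahead of the droplet and consume it, leaving nothing above the first two layers to fit. Your plan already treats that as a result. The water could also meet its periodic image, but that mainly misleads in a narrow box. If your cylinder is about 3 nm long, even a 30° cap is only about 15 nm across, so on a wide slab the edges should meet only after very extensive spreading.

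Time is the less certain part, because spreading slows as the angle falls. Six nanoseconds is reasonable for a droplet this small, and your block averages will show whether it has settled. If it is still flattening at the end, the last angle is an upper bound. The cylinder largely removes line-tension effects, and fitting above the layered water avoids the distorted foot. Lennard-Jones gold lacks metallic polarisation, which limits the conclusion to this model but does not spoil your project.

I would run what you have built, at 300 K with 1 fs steps, the usual rigid SPC/E geometry and PPPM, for the full 6 ns. Report the angle and its scatter across the settled blocks if a cap survives, or complete wetting for this force field if it becomes a film.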